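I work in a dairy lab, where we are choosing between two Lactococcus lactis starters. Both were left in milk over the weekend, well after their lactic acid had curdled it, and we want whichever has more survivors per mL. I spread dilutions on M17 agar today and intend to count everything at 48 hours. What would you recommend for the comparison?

A single 48-hour reading is customary, but it blends how many cells survived their own acid with how quickly they recover. The starter that lags could actually have far more survivors.

Ink a dot under each colony at 48 hours, guard the agar against drying, and revisit the same plates every day. Compare CFU/mL only after both starters pass two straight days with nothing new, and note how long each took. Set aside five days or more. That timing is not established for Lactococcus, so trust the point where your counts level off.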